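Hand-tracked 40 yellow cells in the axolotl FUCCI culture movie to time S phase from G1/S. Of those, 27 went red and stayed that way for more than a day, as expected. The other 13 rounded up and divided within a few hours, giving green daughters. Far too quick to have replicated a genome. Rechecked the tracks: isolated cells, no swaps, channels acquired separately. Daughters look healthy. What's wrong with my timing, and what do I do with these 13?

Your timing is probably fine, but yellow is marking two stages. The 13 were most likely in late G2. The axolotl Cdt1 reporter is degraded during S phase but can build up again before mitosis, while the Geminin reporter persists until anaphase. That gives a second yellow window, followed by green daughters.

This may not happen in every line or culture, so rewind those tracks to check. They should have been red before turning yellow, whereas true G1/S cells start green. If they were already yellow in the first frame, follow your 27 forward to see whether they regain green before dividing. If the movie is too short, give a fresh culture 10 µM EdU for longer than G2 plus M (try 12 hours), fix, and measure integrated DAPI. Late G2 yellow cells should be 4N and EdU positive, while G1/S cells should be near 2N and unlabeled. A short pulse leaves both blank, since neither is replicating. Lengthen it if mitoses are unlabeled, and shorten it if many green cells are labeled.

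Keep the 13 as a separate G2/M class and leave them out of the S phase estimate. Start the clock only at an observed green to yellow to red transition, using a fixed intensity threshold. Treat cells still red when the movie ends as censored, since dropping them biases the estimate short.

The red interval can include part of G2, so don't report it as pure S phase. For that, use EdU/BrdU double labeling or live PCNA foci. Record for at least four or five days next time, with frames every 15 to 30 minutes.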